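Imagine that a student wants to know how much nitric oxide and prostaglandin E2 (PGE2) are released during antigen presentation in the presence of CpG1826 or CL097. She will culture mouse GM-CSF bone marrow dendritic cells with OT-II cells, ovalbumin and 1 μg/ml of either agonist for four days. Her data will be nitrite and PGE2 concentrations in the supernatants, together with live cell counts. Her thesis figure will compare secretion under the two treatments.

**Question 1. When do these co-cultures need inhibitors, and is this such an occasion?**

Inhibitors matter when proliferation is being used to screen adjuvants. Both agonists suppress T cell division in this system, so CpG could be rejected despite working in mice. Such a screen should include 40 μM L-NMMA, 10 μM indomethacin, both and neither, with the final selection made in animals.

Her figure, however, is about secretion. L-NMMA inhibits nitric oxide synthase and indomethacin inhibits the cyclooxygenase needed to make PGE2, so they would reduce the very signals she wants. Plain, uninhibited cultures are correct.

**Question 2. How should she carry out the measurement?**

She should first plate 1×10^5 dendritic cells and 5×10^5 OT-II cells with 25 μg/ml ovalbumin, using the same volume in every well. Next she adds CpG, CL097 or vehicle to replicate wells, and incubates some cell-free medium as a blank.

On day four she collects the supernatants, spins out debris and counts the live cells. She measures nitrite, a stable product of nitric oxide, by the Griess reaction, and PGE2 by immunoassay. Standards should be made in matching medium, and samples above the curve should be diluted and read again. Finally, she accounts for the blank, compares each agonist with ovalbumin alone, and repeats the experiment with independent cell preparations.

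**Question 3. What should she expect, and what may she conclude?**

CL097 gives more nitrite and PGE2 than CpG. There will be essentially no T cell proliferation with either agonist, which is normal here and does not invalidate the supernatants.

Her values describe mediator output under these conditions. They do not by themselves show what stops the T cells dividing. Although CL097's higher output fits its weaker performance in mice, it is not an established way to predict adjuvant strength. She should run the cultures as planned, without inhibitors, and report the concentrations as a comparison of secretion.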